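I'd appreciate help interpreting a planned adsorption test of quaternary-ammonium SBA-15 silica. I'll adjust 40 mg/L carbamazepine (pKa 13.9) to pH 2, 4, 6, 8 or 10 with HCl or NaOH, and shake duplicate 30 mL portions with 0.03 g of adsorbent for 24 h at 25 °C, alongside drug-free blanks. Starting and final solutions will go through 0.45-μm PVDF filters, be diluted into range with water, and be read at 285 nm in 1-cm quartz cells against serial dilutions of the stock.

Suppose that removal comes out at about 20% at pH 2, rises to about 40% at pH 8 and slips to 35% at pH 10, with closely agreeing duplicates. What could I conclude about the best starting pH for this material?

You could conclude that pH 8 is the best starting pH of those tested under these conditions. It gives about twice the removal seen at pH 2, with only a small loss on going to pH 10.

Your adsorbent dose is 1 g/L, so removals of 20%, 40% and 35% correspond to uptakes of about 8, 16 and 14 mg/g. The acid-to-alkaline difference is large, and closely agreeing duplicates support the smaller advantage of pH 8 over pH 10. With steps of two pH units, the exact optimum could lie somewhat to either side of 8.

Reading at one wavelength would mislead if pH moved the absorption band, which usually happens when a compound gains or loses a proton. Carbamazepine's pKa of 13.9 is almost four units above your highest pH, so only about 0.01% is deprotonated even there, and its urea-type group is too weakly basic to be appreciably protonated at pH 2. You are measuring the same neutral molecule throughout, and 285 nm is suitable for every sample. You also compare each final solution with its own starting solution, so a constant difference in response at a given pH would cancel in the percentage removal. Filtering both solutions largely accounts for filter losses, and the drug-free blanks cover any absorbance released by the silica.

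Since the drug remains neutral, the trend most plausibly reflects changes in the adsorbent surface, such as silanol ionisation and the resulting changes in hydration and hydrogen bonding, although these measurements do not identify the mechanism. Use a starting pH of 8 for the subsequent kinetic and isotherm experiments, expecting about 40% removal at this dose and concentration.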